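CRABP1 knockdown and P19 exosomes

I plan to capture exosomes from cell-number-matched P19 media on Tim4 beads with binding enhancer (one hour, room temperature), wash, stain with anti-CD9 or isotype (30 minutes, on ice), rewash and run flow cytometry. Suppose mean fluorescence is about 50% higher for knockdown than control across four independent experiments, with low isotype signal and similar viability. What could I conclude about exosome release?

Each bead reports the total CD9 on the phosphatidylserine-bearing vesicles it captures, so capacity is worth estimating. Roughly, a 3 µm bead holds a couple of thousand vesicles, and 100,000 beads hold about 200 million. A 100 µl sample of unconcentrated medium might supply 10 to 100 million, and an hour probably captures only part of that. Partial capture is still proportional to concentration when timing is matched. Concentrated samples could approach saturation, but that would shrink a difference in vesicle number, and antibody at ordinary concentrations should be in excess.

The other issue is that 50% more CD9 per vesicle would look like 50% more vesicles. That is possible, although nothing here specifically points to it. Matched cell numbers, similar viability and low isotype signal make extra cells, apoptotic debris and nonspecific staining unlikely explanations.

You could conclude that knockdown medium contains more CD9-positive extracellular vesicle material, most likely because CRABP1 loss increases release. I wouldn't equate that with exactly 50% more exosomes, since the assay neither counts vesicles nor establishes endosomal origin. A dilution series would check linearity, and particle counts plus a second marker such as CD81 would separate number from CD9 loading.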